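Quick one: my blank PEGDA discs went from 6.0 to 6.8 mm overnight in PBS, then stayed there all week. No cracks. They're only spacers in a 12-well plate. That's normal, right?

Yes, that's normal. Freshly cured PEGDA takes up water until it reaches equilibrium, usually within a day. Your 13% increase in diameter is about 45% by volume if the thickness grew in proportion, and a week at the same size without cracks means they've settled. Go ahead and use them.

If spacer height matters, measure it now, since that will have increased too. For a final diameter of 6.0 mm next time, cast at about 5.3 mm with the same recipe, or punch discs from an already swollen sheet. Keep the spares in PBS so they don't dry out and shrink.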